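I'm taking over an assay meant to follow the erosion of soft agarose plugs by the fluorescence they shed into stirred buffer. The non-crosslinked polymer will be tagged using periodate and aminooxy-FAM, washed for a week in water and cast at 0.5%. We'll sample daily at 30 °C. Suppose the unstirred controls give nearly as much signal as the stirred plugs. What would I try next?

The assay counts anything fluorescent that leaves the solid as a piece of the solid. But a material that stores unreacted tag and lets it out gradually will produce the same signal while staying perfectly intact.

My first impulse would be to blame fragile plugs and raise the concentration. Yet agarose can hold a large share of free FAM after a week or more in water, probably within its hydrogen-bonded network. With only chain ends labeled, that residue could swamp real shedding, and I'd overestimate erosion.

So I'd change the purification first, since another week of water is unlikely to finish the job. For 150 mg dry agarose, I'd dissolve the rinsed material completely in 20 mL DMSO, add acetone until no more solid forms, and soak that solid overnight in 200 mL acetone before rinsing and drying. This leaves no measurable mobile dye.

To verify my batch, I'd look inside a recast 1.5% gel, bleaching several 10 µm spots and following recovery, with the water-washed stock for comparison. If the purified spots brighten again, I'll repeat the dissolution, precipitation and soak before making more plugs.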